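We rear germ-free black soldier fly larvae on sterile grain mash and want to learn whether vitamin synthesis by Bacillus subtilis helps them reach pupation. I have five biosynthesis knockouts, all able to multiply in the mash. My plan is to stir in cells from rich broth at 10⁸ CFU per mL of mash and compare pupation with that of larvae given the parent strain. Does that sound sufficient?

Your 10⁸ broth-grown cells per mL are also food, and they could carry enough vitamins to hide a defect completely. Start all five knockouts from washed cells near 10³ CFU/mL, so that their biomass forms on the mash. This advice comes from limited mosquito evidence, so first check that the parent supports pupation at that dose. Count bacteria in mash and washed larvae over time. Poor pupation with normal counts suggests a metabolic contribution, while low counts call for intermediate doses. Keep 10⁸ as a rescue comparison.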